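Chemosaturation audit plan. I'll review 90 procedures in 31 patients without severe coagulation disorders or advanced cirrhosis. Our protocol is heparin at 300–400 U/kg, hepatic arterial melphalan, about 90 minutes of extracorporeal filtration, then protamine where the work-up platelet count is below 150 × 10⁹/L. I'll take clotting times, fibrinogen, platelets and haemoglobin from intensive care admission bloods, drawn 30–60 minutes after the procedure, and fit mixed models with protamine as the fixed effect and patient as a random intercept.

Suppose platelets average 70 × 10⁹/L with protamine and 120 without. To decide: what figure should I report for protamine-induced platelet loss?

I should report no figure for protamine-induced loss from this model. The 50 × 10⁹/L gap is only an unadjusted difference between groups.

Protamine goes to patients whose platelets were already below 150, so they would finish lower even if it did nothing. For illustration, starting counts of 130 and 220, each reduced by 45% during filtration, would give about 70 and 120. A random intercept for patient does not remove this selection.

I'll retrieve the work-up counts and model the change with baseline included, although the strict threshold leaves only procedures near 150 properly comparable. Counts taken after filtration, just before and after protamine, with matching times in untreated procedures, would test its effect more directly.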